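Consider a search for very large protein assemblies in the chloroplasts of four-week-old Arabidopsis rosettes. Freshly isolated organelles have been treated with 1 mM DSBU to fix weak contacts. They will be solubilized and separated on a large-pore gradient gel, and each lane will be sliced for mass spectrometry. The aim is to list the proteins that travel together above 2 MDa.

A quick digitonin profile would understate the large assemblies, because cross-linked chloroplasts largely resist that detergent. Dodecyl maltoside also releases little above 2 MDa. Since covalent links now hold partners together, extract with SDS. Mix the suspension with an equal volume of buffered 2% SDS, giving 1%, incubate for 20 minutes at room temperature, and clear for two minutes at 20,000 × g. Run the gel with 0.1% SDS in the cathode buffer, omitting Coomassie throughout. Report masses as apparent, and check their dependence on cross-linking with an SDS lane lacking DSBU.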